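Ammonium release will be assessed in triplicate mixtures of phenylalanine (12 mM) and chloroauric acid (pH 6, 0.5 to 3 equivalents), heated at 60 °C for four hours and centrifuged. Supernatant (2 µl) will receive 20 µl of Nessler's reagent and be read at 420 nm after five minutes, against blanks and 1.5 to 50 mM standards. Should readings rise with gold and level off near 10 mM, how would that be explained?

Gold(III) can oxidatively deaminate phenylalanine, being reduced to metallic gold and releasing at most one ammonium ion per molecule. The ceiling is therefore 12 mM. Leftover gold might contribute colour in the assay, but that signal would keep climbing as the excess increased, whereas these readings level off. Nor is the assay saturated, provided the standards keep rising to 50 mM.

The rise will therefore be read as deamination limited by the supply of gold, and the plateau as phenylalanine becoming limiting. A value near 10 mM means that roughly 80 to 85% of the amino nitrogen has been released as ammonium, consistent with nearly complete oxidative deamination.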